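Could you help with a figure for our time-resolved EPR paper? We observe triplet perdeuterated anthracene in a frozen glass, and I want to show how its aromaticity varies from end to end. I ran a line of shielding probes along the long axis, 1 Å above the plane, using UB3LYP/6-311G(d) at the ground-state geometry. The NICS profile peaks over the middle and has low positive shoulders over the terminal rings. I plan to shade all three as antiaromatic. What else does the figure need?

Most people would first add more probes and confirm that ⟨S²⟩ is near 2. Neither tests the shading, because every probe shares the same electronic description. Even with negligible spin contamination, UB3LYP makes small acene triplets about 10–30 ppm more positive above the ring centers than full π-space CASSCF does. That could account for your shoulders entirely.

Repeat the ring-center points in Dalton using CASSCF with gauge-including atomic orbitals (GIAO), optimized for T1. Fourteen π electrons in fourteen orbitals is feasible with your basis, and deuteration changes nothing at fixed geometry. Confirm the state by its symmetry and leading configurations. Then take NICS(1)zz = −σzz, with z normal to the plane, keeping only the orbital contribution.

Should that be out of reach, rerun the scan with UHF-GIAO at the same geometry and basis, since its error tends to run the opposite way. Shade a ring as antiaromatic only where both methods are clearly positive. Where modest values differ in sign, print both and write "probably nonaromatic," although the curves are not strict bounds. Finally, see whether isotropic NICS(0) and NICS(1) are also near zero there.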